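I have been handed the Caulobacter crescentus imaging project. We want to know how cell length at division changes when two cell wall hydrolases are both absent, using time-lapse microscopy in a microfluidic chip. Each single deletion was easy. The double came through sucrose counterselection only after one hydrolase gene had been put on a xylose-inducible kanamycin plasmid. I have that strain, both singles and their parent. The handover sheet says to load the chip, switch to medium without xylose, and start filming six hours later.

A quick movie would give me lengths labelled "double null" from cells that might still make one hydrolase. Promoter leak could pull them toward the single mutant, and kanamycin and plasmid burden could push them either way. Tracking more cells would fix none of that.

Do they need the plasmid at all? I only know that counterselection failed without it. Biased recombination or slightly slower growth could have hidden a viable mutant, so I should try curing before I book the microscope.

I will freeze the strain, then carry three independent cultures in PYE without kanamycin or xylose for several days. Diluting 1:1,000 daily gives about ten generations per passage. Each day I will plate for single colonies, replica plate with and without kanamycin, and save the earliest sensitive clones. PCR must confirm both deletions and loss of the vector, with no product from primers inside the supplied gene.

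Next I need genome sequences of the parent, the plasmid carrier and the cured clones. Three clones looking alike is weak comfort, since all would inherit anything picked up during construction.

If another gene is mutated, I will supply an intact copy to the cured strain, check that it is expressed, and measure growth. Poorer growth would suggest suppression, while no change would argue against a loss-of-function suppressor without ruling out a contribution. I will also disrupt that gene alone in the parent and see whether it reproduces any length change. The full genotype goes in my report.

Then I can film the cured strain beside plasmid-free parent and singles, with neither additive, recording growth rate along with length.

Support for this route comes from just one gene pair, with no direct comparison against depletion, so mine could still be essential. If the double keeps a plasmid that a control readily sheds, or cured cells are very sick or rely on suppressors, I will do the xylose washout, measure remaining hydrolase, and call the cells depleted.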